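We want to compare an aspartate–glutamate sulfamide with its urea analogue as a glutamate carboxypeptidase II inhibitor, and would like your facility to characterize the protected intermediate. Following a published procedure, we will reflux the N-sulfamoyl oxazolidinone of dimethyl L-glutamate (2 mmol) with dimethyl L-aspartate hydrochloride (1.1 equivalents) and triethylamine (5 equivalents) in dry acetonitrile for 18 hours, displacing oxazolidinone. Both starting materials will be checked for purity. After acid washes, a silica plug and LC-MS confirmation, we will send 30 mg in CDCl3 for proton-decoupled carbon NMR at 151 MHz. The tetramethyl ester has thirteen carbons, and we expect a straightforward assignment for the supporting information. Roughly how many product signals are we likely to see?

A single tetramethyl ester has four carbonyls, four methoxy carbons, two alpha carbons and three methylenes. The two halves differ, so it should give thirteen lines, less any chance overlap. The count therefore depends on whether the tube holds a single species.

Rotamers are unlikely to add lines, because rotation about sulfamide S–N bonds is fast at room temperature, and the sulfur is not a stereocentre. Sensitivity is ample, since 30 mg gives roughly 0.1 M. The washes should remove triethylamine and excess aspartate, while residual oxazolidinone would give three recognizable peaks.

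The reaction itself is harder to dismiss. Your purity checks describe the material before it spends 18 hours near 82 °C with about four equivalents of free base. Displacement is expected to proceed by elimination to an N-sulfonylamine, RN=SO2, whose strongly withdrawing group should acidify the glutamate alpha proton. The aspartate centre is also vulnerable to hot base. Epimerization at either position gives a diastereomer with the same mass, which would pass through the washes and silica plug and could coelute on LC-MS. Carbon NMR at 151 MHz could be the first measurement to distinguish it, adding up to thirteen closely spaced lines.

The product also retains an NH on each side, so it could undergo the same kind of elimination, releasing either amino ester and recapturing the other. That would give the symmetrical Glu–Glu and Asp–Asp sulfamides, with seven and six lines close to yours. These neutral esters would survive the workup too, and finding the desired mass would not exclude them.

I cannot predict the extent of either process, but nothing in the plan rules them out. They also matter beyond the assignment, because comparing a mixed sulfamide sample with a pure L,L urea would confuse composition with the effect of the linker.

I would therefore plan for a doubled spectrum of roughly twenty to twenty-six signals, many in close pairs and possibly of unequal height, with thirteen only if the product stays intact. Before sending it, search your LC-MS data for the symmetrical products, of masses 384 and 412, alongside the desired 398. If the lines are doubled and those masses are absent, treat the sample as probable diastereomers and separate them before the inhibition comparison.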